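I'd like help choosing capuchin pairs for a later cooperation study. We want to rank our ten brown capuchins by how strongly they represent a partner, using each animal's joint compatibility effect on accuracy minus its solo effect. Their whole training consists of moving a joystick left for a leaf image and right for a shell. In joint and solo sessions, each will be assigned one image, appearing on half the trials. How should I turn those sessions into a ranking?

What stands out is that these monkeys have never been paid for doing nothing. Capuchins with only two-choice training respond on nearly every solo trial, which gives 50% accuracy whether the trial is compatible or not. You would subtract an automatic zero, and your ranking would simply be the joint effect. After go/no-go training, capuchins show a compatibility effect alone, so that subtraction matters.

Results differ between labs, so start by tabulating each animal's absolute accuracy and go and no-go response rates. Where go responses clearly dominate, estimate the solo effect directly. I expect both rates near 100%, and those animals need the following schedule.

1. Show the images centrally for 20 forced trials, 10 of each, and continue in 40-trial blocks. Give one 45 mg pellet for correct responses and correct withholding, and a 5 s timeout for errors.
2. Increase the response window in steps from 1 s to 5 s, advancing after two consecutive blocks at 80% or better.
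3. Precede every test with 20 forced trials, then 10-trial blocks until 8 are correct.
4. Run 40 balanced trials with lateral images and withholding rewarded, and 40 with it unrewarded, varying the order. This controls for the joint task's reward pattern.
5. Confirm selective withholding at test. Expect it on about a third of no-go trials and few go trials.
6. Fit a binomial mixed model of accuracy with subject as a random effect, and report absolute accuracy and withholding beside the differences.

The resulting solo effect may come from joystick movement itself, or retraining may create it through carried-over left-right associations or extra practice in one direction. It therefore wouldn't prove that an earlier joint effect was nonsocial.

Hold off on assigning pairs until the retest, and calculate your index only for monkeys that withhold selectively when alone.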